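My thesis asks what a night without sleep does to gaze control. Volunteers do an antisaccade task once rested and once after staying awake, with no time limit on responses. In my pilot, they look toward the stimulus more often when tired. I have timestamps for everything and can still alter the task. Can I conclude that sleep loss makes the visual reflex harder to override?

You cannot yet, since tired people might instead lose the rule or change pace. Add time pressure, make fixation offset the starting signal, and present the stimulus after a variable gap. Keeping the fastest responses, plot accuracy by stimulus-to-saccade interval for each condition. Compare the below-chance dips and the times of recovery to 75%, reading lapses solely from each condition's plateau. Urgent capture peaks at roughly 100 ms. Untimed errors often fall at 160–250 ms, but latency alone cannot establish their cause. Labs disagree somewhat, so verify this shape in a few volunteers.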